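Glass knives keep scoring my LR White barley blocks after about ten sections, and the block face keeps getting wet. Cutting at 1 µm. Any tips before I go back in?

Lower the water in the boat first, and treat ten good sections per stretch of edge as fairly normal. LR White is hydrophilic and readily pulls water onto the face, while barley blunts glass quickly, especially if silica-rich husk or leaf is present. Wetting also softens the resin, so fixing that may improve the cutting too.

To keep the face dry:

- Draw off water until the meniscus is slightly concave and silvery, with the edge just wet.
- Dry the face with filter paper and wick any water off the back of the knife without touching the edge. Once wet, each keeps rewetting the other.
- Start at about 6° clearance and 1 mm per second, and avoid pausing with the block beside the edge. If water still jumps across, try an antistatic gun.

To reduce scoring:

- Trim to a trapezoid about 1 mm wide if your sample allows, removing any husk you don't need.
- Face up on one part of the knife, then move to untouched glass for collecting. The best edge is usually the left third, just in from the corner.
- Make several 45° knives on the day, and approach in steps of 1 µm or less, since one thick cut can chip the edge.

When scores appear, shift the knife sideways. If they vanish, the edge was worn. If they promptly return at the same place in the tissue, something hard there is nicking the glass, so trim it away or borrow a histo diamond, which lasts much longer, although silica can chip that too.

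If the block feels rubbery or the tissue crumbles, suspect the embedding. Soft, heat cured resin may improve overnight at 55 to 60 °C with air excluded, but a chalky centre needs longer infiltration next time. Should wetting persist today, cut dry, lift each section onto a water drop with an eyelash and dry it down at about 50 °C.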